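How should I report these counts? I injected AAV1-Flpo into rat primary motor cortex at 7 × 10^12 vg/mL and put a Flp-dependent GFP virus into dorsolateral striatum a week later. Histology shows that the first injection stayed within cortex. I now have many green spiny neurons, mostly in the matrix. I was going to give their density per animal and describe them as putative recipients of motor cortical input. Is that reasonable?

Yes, go ahead. AAV1's retrograde transport confuses this kind of experiment when the labeled region projects back to the injection site, as striatum does to the external globus pallidus. There you would compare the cells' distribution with those of labeled terminals and a retrograde tracer. Your injection was confined to motor cortex, where spiny neurons send no axons, so that comparison is unnecessary. Report density per animal within the reporter's spread and keep your wording. Labs have mixed success with transsynaptic labeling, so check your usual reporter-only control for background expression.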